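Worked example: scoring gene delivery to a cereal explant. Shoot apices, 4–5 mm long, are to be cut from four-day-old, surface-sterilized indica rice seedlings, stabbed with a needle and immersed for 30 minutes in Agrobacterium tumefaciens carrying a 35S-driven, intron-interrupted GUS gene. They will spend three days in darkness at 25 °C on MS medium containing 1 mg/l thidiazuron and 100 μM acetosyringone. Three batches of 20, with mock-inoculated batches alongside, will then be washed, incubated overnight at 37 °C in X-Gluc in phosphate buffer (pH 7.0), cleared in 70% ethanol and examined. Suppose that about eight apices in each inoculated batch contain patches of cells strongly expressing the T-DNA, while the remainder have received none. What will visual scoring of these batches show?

I first ask what the inoculated apices have that the mocks lack, besides T-DNA. They carry live Agrobacterium, which washing won't fully remove and which can weakly use the 35S promoter. The mocks couldn't correct for bacterial staining, but bacteria cannot splice the intron, so they won't make functional enzyme from this gene.

Could rice's own glucuronidase differ between them? Infection might stress the tissue beyond wounding alone, so that background needn't cancel exactly. However, the plant activity favours acidic conditions, and at pH 7.0 it is very unlikely to mimic strong, discrete patches.

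I also wonder whether X-Gluc will reach cells inside the rolled leaf bases. To change the count, every expressing patch in an apex would have to stay hidden. These explants are small, staining runs overnight, and the substrate can follow the same cuts and needle tracks that admitted the bacteria, so I expect few misses.

I expect about eight of the 20 apices in each inoculated batch, roughly 40%, to show distinct blue patches, mostly near wounds. The remainder and the mocks should be essentially unstained after clearing. This scores delivery and transient expression, without establishing stable transformation.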